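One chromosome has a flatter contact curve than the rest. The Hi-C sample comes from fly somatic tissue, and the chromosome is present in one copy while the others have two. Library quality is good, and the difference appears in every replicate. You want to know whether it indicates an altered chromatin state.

The usual check is to downsample the two-copy chromosomes and attribute any surviving difference to chromatin state, but downsampled chromosomes still folded in pairs. A partnerless fibre is probably more flexible, which can itself flatten decay. Run a polymer simulation with homologs tethered, then another with them separated, holding states constant and allowing refolding. Fit both log-log slopes over your experimental range and compare their difference with yours. Support for this effect comes from one whole-chromosome model, so inspect inactive regions too. Flattening there is consistent with lost pairing.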